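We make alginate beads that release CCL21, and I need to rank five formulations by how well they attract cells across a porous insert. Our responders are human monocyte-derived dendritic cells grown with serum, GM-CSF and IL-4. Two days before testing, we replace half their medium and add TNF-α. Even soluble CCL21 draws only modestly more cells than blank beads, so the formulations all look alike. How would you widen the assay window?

Start with your responders. A half change leaves IL-4 behind, and as little as 1 ng/mL curbs the CCR7 that TNF-α should induce, blunting their response to CCL21. Harvest the whole culture, centrifuge it, and give the pellet three generous washes in plain RPMI. Mature for 48 hours in fresh RPMI with 10% serum, using GM-CSF (1000 U/mL) and TNF-α (20 ng/mL) as the only cytokines. This advice rests on one laboratory's work, so test washed cells against your usual preparation with soluble CCL21, subtracting their respective blanks, before ranking the beads.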